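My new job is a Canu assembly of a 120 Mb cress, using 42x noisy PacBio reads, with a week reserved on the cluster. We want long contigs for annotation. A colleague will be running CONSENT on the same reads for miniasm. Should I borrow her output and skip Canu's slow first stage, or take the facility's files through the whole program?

Borrowing assumes that data cleaned for one consumer are clean enough for another. But programs tolerate different flaws, so success with one doesn't certify the input for the next. Even a fine miniasm assembly wouldn't show that CONSENT's reads suit Canu, whose stricter filters may reject their remaining errors, though that cause is only a guess. I could save days and hand the annotators a shattered, incomplete genome.

The penalty at this scale can be a 13- to 30-fold drop in NGA50, with a third of the sequence gone. I'll therefore give Canu the raw files, and won't let a quick small-genome test talk me out of it, since those can hide the damage. I'll also suggest that she try raw miniasm plus polishing, because correction can fragment that assembler's output too. We'll compare contiguity, base accuracy and total length against 120 Mb.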